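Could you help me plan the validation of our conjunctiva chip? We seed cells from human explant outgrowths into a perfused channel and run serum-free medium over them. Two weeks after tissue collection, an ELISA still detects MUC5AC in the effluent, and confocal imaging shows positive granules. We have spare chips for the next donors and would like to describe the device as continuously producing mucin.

Use those spare chips for a time course. An ELISA cannot tell when mucin was made, and cells can retain and release it after the transcript is gone and little full-size protein remains.

First, bank RNA and protein from each donor's fresh, dispase-isolated epithelium. Cells taken at chip seeding are a poor baseline, since they may already have lost most of their expression. Harvest sister chips 7 and 14 days after seeding.

Measure MUC5AC by RT-qPCR, subtracting the mean Cq of several stable reference genes to get ΔCq. With near-perfect efficiencies, retention equals 2^−(chip ΔCq − fresh ΔCq). Blot reduced lysates for MUC5AC at roughly 500 kDa and upward, per microgram loaded. Measure mucin in both lysate and effluent, matching flow and collection time, and divide each amount by total cell protein.

Make your claim only if transcript and large protein remain substantial relative to fresh cells and all four measures hold between harvests. Absent transcript with working controls fails the chip. There are no established thresholds, so set yours from pilot donors and chip-to-chip scatter.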